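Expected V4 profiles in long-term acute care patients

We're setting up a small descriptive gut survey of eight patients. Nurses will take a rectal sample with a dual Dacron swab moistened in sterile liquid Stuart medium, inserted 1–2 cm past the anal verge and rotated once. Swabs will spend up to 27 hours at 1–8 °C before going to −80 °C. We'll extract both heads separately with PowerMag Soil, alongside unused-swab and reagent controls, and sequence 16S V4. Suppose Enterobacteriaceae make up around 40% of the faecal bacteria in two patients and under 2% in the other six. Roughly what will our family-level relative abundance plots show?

Let's follow the sample from patient to plot. At 1–2 cm past the verge, we collect faecal residue and mucus, along with some anal and skin organisms. A lightly loaded swab could overrepresent Corynebacterium, Finegoldia or reagent contaminants. But to pull 40% down to even 10%, those sources would have to supply three quarters of our reads. That can happen with an occasional poor swab, but faecal material is so dense in bacteria that it usually dominates. Our blanks will reveal reagent background, and a skin-dominated profile would flag poor sampling.

Could Enterobacteriaceae grow while we wait? Taking 2% to 40% requires roughly a thirtyfold relative expansion, or five doublings. Stuart medium offers little nourishment, and at 1–8 °C the common gut members of this family grow very slowly or not at all. Twenty-seven hours won't come close. Differences in lysis and 16S copy number can shift the percentages, plausibly upward for this family, but by far less than our twentyfold or greater gap.

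So we should see two patients with a large Enterobacteriaceae block, very roughly 25–60% of reads, and six with a sliver, from undetectable to a few percent. The remainder will vary by patient, with families such as Bacteroidaceae, Lachnospiraceae and Ruminococcaceae, some anal-associated taxa, and possibly abundant Enterococcaceae after antibiotics. The two heads of each swab should resemble each other much more than they resemble other patients' samples, and the controls should yield few reads with a different composition.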